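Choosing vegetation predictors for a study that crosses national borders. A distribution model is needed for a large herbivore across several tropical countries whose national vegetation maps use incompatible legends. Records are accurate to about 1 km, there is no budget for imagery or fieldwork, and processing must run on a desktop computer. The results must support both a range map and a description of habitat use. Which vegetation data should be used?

Use the Copernicus Global Land Cover 100 m cover fractions, averaged to 1 km. They are free, share one legend across borders, and give percentages of tree, shrub, grass and crop cover that translate directly into a habitat description.

1. Choose the year from 2015 to 2019 closest to the records, crop to the region and aggregate on an equal-area grid, which a desktop handles easily.
2. Keep four or five fractions, leaving at least one out because they sum to roughly 100%. Try a 5 km neighbourhood too if the animal ranges widely.
3. Add mean and dry season MODIS EVI for forage, plus rainfall and distance to water, dropping one of any pair correlated above about 0.7.
4. Draw background points to match recording effort, and validate by holding out spatial blocks or whole countries.

For older records, MODIS Vegetation Continuous Fields gives annual tree cover from 2000, while EarthEnv consensus land cover is a convenient, ready-made 1 km option for the 1990s and 2000s. EarthEnv scores mix cover with agreement among source maps, so if you use it, map each pixel's highest land class score. If that is lower at suitable sites than across the background, withhold claims of preference or avoidance, as the model may be tracking uncertain classification. ESA WorldCover is better if small patches matter, but heavier to process.

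Global products confuse savanna, shrubland and small farms, and often count plantations as forest, so check the key classes against each national map. Describe habitat use as a landscape association, since 1 km records cannot show where animals actually feed.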